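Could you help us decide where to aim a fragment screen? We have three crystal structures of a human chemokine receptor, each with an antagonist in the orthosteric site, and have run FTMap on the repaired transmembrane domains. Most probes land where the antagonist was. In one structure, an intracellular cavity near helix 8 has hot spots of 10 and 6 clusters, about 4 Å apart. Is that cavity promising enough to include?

These numbers arise when FTMap distributes small organic probes over the protein, retains a few favorable clusters of each type, and counts how many coincide. The supply is limited, so whatever gathers in your antagonist site is unavailable elsewhere. This probably helps explain why the familiar requirement of 16, derived from soluble proteins, fails for GPCR allosteric pockets. Some bind potent compounds with a leading hot spot of 7 to 13.

Look up the rank of your 10-cluster spot. If it is numbered 0, 1 or 2, shortlist the cavity. Submit all three domains to FTSite too, and shortlist it if it appears among the three best sites. Failing both, treat the neighboring spots as one and check whether their sum reaches third place or better. That the sum happens to equal 16 is irrelevant, and merging rests on scattered examples, so confirm that they occupy one continuous space.

Success in a single structure is sufficient, especially as yours lack a modulator to shape the pocket. Your screen must then establish whether anything binds well.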